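Broth screening is intended to find compounds that stop bacterial growth. Some plant flavonols stop it only within a narrow range, and fail at higher concentrations, possibly by aggregating. A screen confined to strong doses rejects them.

Nuclear magnetic resonance can likewise misjudge a concentrated protein. When folded molecules stick together, their core signals broaden beyond detection, and the protein appears disordered. Either way, abundant material can give deceptively little evidence of itself.

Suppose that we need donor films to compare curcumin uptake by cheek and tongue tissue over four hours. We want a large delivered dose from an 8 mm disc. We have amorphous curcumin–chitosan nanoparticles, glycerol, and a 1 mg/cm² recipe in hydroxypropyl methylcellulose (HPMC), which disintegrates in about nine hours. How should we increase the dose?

Any answer involves concentrating a poorly soluble material, which risks making less of it available. The packed disc resembles the strong dose or crowded protein, and uptake is the readout that suffers. Drug probably precipitates within persistent HPMC gel, so both tissues could wrongly seem impermeable. Lowering concentration helps in the other cases, but would limit our dose.

Raising HPMC's loading to 5 mg/cm² can cut the released mass itself by over half. Choose faster-disintegrating hydroxypropyl starch instead, expecting roughly four-fifths to be released into simulated saliva in four hours. Before using tissue, confirm released mass at the target loading against the original film. Skip plasticizer changes and alginate, which don't rescue heavily loaded HPMC.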